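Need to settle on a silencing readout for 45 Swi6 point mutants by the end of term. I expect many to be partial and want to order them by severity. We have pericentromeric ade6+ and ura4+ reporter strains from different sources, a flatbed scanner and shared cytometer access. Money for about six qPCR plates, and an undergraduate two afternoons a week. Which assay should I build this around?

Build it around ade6+ colony color, quantified with the scanner. It is cheap, resolves partial phenotypes and suits two afternoons a week.

Put all mutants in that one background. Spot three independent isolates each on low-adenine medium, with wild type and swi6Δ on every plate. Grow for four days at 30 °C, refrigerate for a fixed two or three days, and scan with automatic color correction off. Scale redness to the controls and rank in severity classes, using one batch of medium throughout. Check the endogenous ade6 allele, since full desilencing can look nearly white with ade6-m210 but pink with ade6-DN/N. Shades vary between labs, so compare with your matched swi6Δ before calling pink mutants partial.

Spend the qPCR plates on dg/dh transcripts, normalized to act1, in about a dozen mutants spanning the range. Check Swi6 levels by western blot in the severe ones.

Keep ura4+ and 5-FOA for separating nearly wild-type alleles. Cytometry would require a new fluorescent reporter strain.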